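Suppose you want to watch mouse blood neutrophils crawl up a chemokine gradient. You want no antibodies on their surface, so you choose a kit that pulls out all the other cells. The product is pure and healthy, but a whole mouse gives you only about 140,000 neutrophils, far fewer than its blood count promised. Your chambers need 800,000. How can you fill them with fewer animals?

Neutrophils in mouse blood often have platelets attached, and these cells are recovered poorly, probably because the kit removes them along with their passengers. You might try a slow spin, but that clears only free platelets. You might mobilize more cells with AMD3100, but then you sample a different population and leave the loss unfixed.

So act before the bleed. With ethics approval, deplete the donor's platelets with anti-GPIbα antibody, typically about 2 µg/g intravenously, several hours to a day ahead. Confirm a fall of more than 90% using CD41, handle the mice gently, and then collect and select as normal.

You may get two to three times the yield, and no harm to downstream assays has been reported. The evidence is thin, though, so pilot it against isotype-treated donors. Divide purified neutrophils by starting neutrophils, and adopt the treatment if that fraction rises while CD62L and CD11b show no activation. Leave it out when aggregates are rare, when they are your subject, or when you need that donor's platelets.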